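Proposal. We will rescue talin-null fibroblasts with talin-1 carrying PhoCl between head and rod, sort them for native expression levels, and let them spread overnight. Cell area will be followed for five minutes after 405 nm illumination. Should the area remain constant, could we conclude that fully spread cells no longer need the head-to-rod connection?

Review. Overexpression would ordinarily be my first query, but sorting deals with it. My objection is that the argument treats applying a trigger as equivalent to breaking a link. When the break itself goes unobserved, an ineffective tool and a dispensable structure give the same result. Constant area could thus lead you to dismiss a connection that is still holding the cell flat.

Indeed, I would expect that result. Neither PhoCl nor PhoCl2c in talin collapses cells, even at roughly 1,000 mW/cm². We don't know why, but tension is evidently no assurance of rapid release.

Please substitute AsLOV2-Zdk2 after residue 447, preferably with slow-rebinding V416L. Though noncovalent, it sustains talin-scale forces for minutes in the dark, and repeated 458 nm pulses near 3 mW/cm² disconnect it. Tag the halves in different colors to verify separation. If they part and the cells still stay spread, apply external stress before describing the linkage as dispensable.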